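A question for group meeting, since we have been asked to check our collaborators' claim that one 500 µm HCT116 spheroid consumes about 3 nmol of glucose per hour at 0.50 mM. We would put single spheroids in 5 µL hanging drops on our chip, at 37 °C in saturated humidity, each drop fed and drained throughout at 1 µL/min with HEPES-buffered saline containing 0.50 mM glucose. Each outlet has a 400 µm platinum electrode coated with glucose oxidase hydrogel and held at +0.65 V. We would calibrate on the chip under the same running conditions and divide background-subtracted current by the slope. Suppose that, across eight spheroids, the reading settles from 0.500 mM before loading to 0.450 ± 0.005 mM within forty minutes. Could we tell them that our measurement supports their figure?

At 60 µL/h, a fall of 0.050 mM means that 3.0 nmol of glucose disappears each hour, give or take 0.3. That matches, provided the glucose went into the spheroid and the current reports it faithfully.

On the way in, tubing or stray microbes could remove some, but a standing loss would already be present before loading, and a prompt, similar plateau in eight drops looks unlike contamination. In the drop, evaporation would concentrate glucose and hide uptake, but saturated humidity and continuous replacement leave little room for that. Could I be seeing dilution from loading, or glucose simply soaking into the tissue? The drop turns over every five minutes and the spheroid occupies only about 0.065 µL, so neither should sustain a deficit at forty minutes.

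Glucose taken up may leave as lactic acid, which could shift the enzyme's response. Complete conversion would give only 0.1 mM, though, which a typical 10 mM of HEPES easily buffers, and lactate is not appreciably oxidised at this potential. The spheroid also takes oxygen that the oxidase needs, which could mimic glucose loss. But the small drop is open to air, and 0.5 mM glucose makes a modest demand on the sensor's oxygen supply, so I don't expect a significant error.

At the outlet, the electrode consumes some glucose itself, but calibration at the same flow includes that. The resulting peroxide could be destroyed by cellular catalase before detection if the tissue sat against the sensor. Here it forms in the hydrogel downstream, and whatever escapes is carried to waste.

I'm therefore confident that the deficit reflects uptake. I would tell them that our measurement supports their figure, at 3.0 ± 0.3 nmol per hour per spheroid in HEPES-buffered saline with a 0.50 mM glucose feed.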